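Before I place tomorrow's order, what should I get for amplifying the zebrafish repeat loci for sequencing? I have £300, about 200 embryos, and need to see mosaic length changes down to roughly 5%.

I'd order Phusion Hot Start II, since stutter will set your detection limit and it tends to give relatively little on tetranucleotide repeats. Fidelity and processivity don't reliably predict slippage, and the similar Platinum SuperFi II can give up to about twice the stutter, so don't substitute on specifications alone. The ranking may differ for your repeats, so test on your loci first. A pack for 100 standard 50 µL reactions gives 500 at 10 µL, enough for two rounds per embryo if you multiplex.

Allow roughly £160 for enzyme, £60 for desalted, adapter-tailed primers and £80 for a small bottle of cleanup beads, checking your local prices. This assumes sequencing is paid separately and you can borrow index primers. HotSHOT lysis costs almost nothing, and pooling before the final cleanup saves beads.

Aim for 150 to 250 bp products, with reads spanning the repeat. Start with 1 µL lysate and about 25 cycles, then dilute 1:50 and index for eight cycles. Collect 2,000 to 5,000 reads per locus per embryo.

Pilot with non-mosaic controls of similar allele length and a 95:5 mix of two known genotypes, and repeat this if you change enzyme or lot. Detecting 5% is realistic for many tetranucleotide repeats and larger length shifts, but one-unit contractions in long mono- or dinucleotide repeats can disappear under stutter. If those are your targets, order primers carrying UMIs instead, tag for two or three cycles and sequence to about ten reads per UMI. They cost more, so start with your most important locus. The enzyme still matters with UMIs, because slippage during tagging survives consensus.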